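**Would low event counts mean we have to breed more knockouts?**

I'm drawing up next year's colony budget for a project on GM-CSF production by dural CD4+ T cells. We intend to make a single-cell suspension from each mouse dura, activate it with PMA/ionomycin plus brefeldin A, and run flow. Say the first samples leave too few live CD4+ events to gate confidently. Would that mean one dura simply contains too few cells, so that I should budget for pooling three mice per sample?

Compare your preparation with stimulating the dura whole and digesting it afterwards before you triple the colony. Immune cell viability in mouse dura is substantially better that way than after stimulation in suspension, probably owing to the order, though the cause isn't settled. A sparse gate would therefore not tell you how many cells the tissue started with.

Your budget depends on whether that better viability translates into more usable CD4+ cells. Here is how to find out.

1. Set aside a few matched mice for a single day. Allocate duras to each order, with unstimulated controls, and prepare common reagents.
2. Make the stimulation medium from RPMI, 10% fetal calf serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and GolgiPlug at 1:1,000. Stimulation takes 4 hours at 37°C in 5% CO₂.
3. Make 1 mL of digestion mix per dura from RPMI, 2% fetal calf serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I. Digestion takes 30 minutes at 37°C.
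4. Peel the duras from the skullcaps. Stimulate one set intact and then digest it. Digest the other set, wash it and then stimulate it.
5. Spin down the medium from each intact dura and add those cells to its digest.
6. Stain for viability, surface markers and GM-CSF, and add counting beads. Multiply live CD4+ events by the ratio of beads added to beads recorded to get the yield.

Don't budget from percent viability. A cleaner-looking sample with the same yield suggests that dead cells dropped out, which saves you no mice. Extra cells with dimmer GM-CSF aren't a clear gain either.

Adopt intact stimulation if yield rises and signal holds, use either order if they are alike, and stay with suspensions if they do better. Then size the colony from the yield per dura of the order you chose.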